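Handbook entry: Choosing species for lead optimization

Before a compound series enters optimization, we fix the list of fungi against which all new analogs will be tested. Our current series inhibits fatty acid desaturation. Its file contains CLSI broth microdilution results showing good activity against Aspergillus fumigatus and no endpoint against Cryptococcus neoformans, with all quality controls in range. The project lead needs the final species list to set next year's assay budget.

1. Mark Cryptococcus as undecided. CLSI plates sit in air, with about 0.04% CO2, and can miss membrane-directed activity that appears at the 5% found in tissue.
2. Prepare two identical twofold dilution plates in RPMI 1640 with 165 mM MOPS, pH 7. Exclude serum and Tween 80, because they supply fatty acids.
3. Inoculate both from one suspension to 1,000 cells/mL in 200 µL per well, using breathable seals so that gas reaches the cells.
4. Incubate one in air and one in 5% CO2 for 72 hours. Keep both at 35°C so that only the atmosphere differs.
5. Read each minimum inhibitory concentration (MIC) at complete visual inhibition. Check drug-free growth and pH, because CO2 can affect both.
6. Divide the air MIC by the CO2 MIC. Trust repeatable shifts of fourfold or more, since twofold differences are ordinary noise.
7. Budget for Cryptococcus if its CO2 MIC approaches the Aspergillus value, and deprioritize it if both plates are negative. Measure new analogs the same way, because the supporting evidence covers few compounds.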